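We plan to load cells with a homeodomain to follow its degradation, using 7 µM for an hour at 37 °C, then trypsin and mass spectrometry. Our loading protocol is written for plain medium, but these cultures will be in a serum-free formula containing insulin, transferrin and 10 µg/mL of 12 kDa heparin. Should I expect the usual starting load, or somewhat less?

Most people would worry about serum proteases consuming the protein before entry, but your medium has no serum.

What catches my eye is a long molecule able to bind your protein at several places. One expects such a molecule to hold protein outside the cell. When heavily outnumbered, though, it can draw the protein into masses that are taken up more efficiently than the free form.

Your heparin comes to about 0.8 µM. At three proteins per chain it accommodates only 2.5 of your 7 µM. The load could thus be higher than usual, with much of it in endosomes, and you might mistake the disposal of aggregates for the protein's normal turnover.

At these proportions, heparin can increase homeodomain uptake severalfold, probably through endocytosis of large complexes. I wouldn't guarantee that for your cells. The evidence is thin, laboratories disagree, and a different cationic peptide loses uptake even with very little heparin.

Before the time course, make the medium with 0, 3, 10, 25, 50 and 100 µg/mL and measure loading in each. Expect very little at 100. Run dynamic light scattering on the unspun 0, 10 and 100 mixtures. If your normal dose gives particles and extra uptake, repeat it with and without heparin at 4 °C, where it should inhibit, and try a 20-residue fragment at 37 °C, which should give no gain. If that pattern holds, leave heparin out during the loading hour.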